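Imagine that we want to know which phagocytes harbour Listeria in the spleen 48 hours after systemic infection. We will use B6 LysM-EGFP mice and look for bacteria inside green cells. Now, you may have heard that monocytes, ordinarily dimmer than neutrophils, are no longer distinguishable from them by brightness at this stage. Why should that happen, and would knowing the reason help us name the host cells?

The overlap is real, but its explanation remains open. Perhaps individual cells alter their reporter expression, or perhaps newcomers of a different brightness replace the residents. Either way, a green cell containing bacteria can only be called myelomonocytic, unless separate markers have shown that intensity sorts the subsets in your conditions. Guess from brightness, and you may award the monocytes' bacteria to neutrophils.

Our question demands an identity. So we will stain for CD11b, Ly6C and Ly6G, choosing the neutrophil-specific clone 1A8, and name each host cell from those antibodies.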